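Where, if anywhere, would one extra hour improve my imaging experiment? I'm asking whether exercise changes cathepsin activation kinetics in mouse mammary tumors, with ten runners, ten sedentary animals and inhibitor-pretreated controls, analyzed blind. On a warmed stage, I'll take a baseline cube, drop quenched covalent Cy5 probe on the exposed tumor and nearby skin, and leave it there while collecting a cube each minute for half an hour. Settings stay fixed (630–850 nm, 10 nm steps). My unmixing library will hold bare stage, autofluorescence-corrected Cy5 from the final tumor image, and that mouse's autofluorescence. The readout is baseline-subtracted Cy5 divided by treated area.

At baseline, the tumor contributes only autofluorescence, which that mouse's own spectrum should describe well. Fixed settings keep the cubes comparable, the warmed stage limits cooling that would slow the enzymes, and blinding protects the drawing of regions. None of these needs the hour.

Then the drop lands. A few probe molecules enter the tissue, meet an active cathepsin, lose their quencher and remain bound, so little activated signal should diffuse away. Most, however, are probably still intact in the liquid above, and because nothing is washed off, the camera sees them in every cube. Quenching is incomplete, and a large pool of dim molecules can rival a small population of bright ones, particularly in the early minutes that define the initial rate.

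That light was absent from the baseline, so subtraction leaves it in. It also has no entry in the library, so unmixing will assign it mostly to the nearest match, activated Cy5. Dividing by area does not correct for the depth of the pool. Over the next half hour, the warm drop also spreads and evaporates, potentially turning an offset into a drift that resembles activation.

The inhibitor controls would reveal a background, but would mix intact probe with any uninhibited activity, and their drops will sit differently on differently shaped tumors. If exercise changes tumor size, pooling could even differ by group. The size of this risk depends on how the intact probe looks by itself, which the plan never measures.

The hour should therefore go, before any mouse is imaged, to a probe-only drop at the working volume and concentration, recorded on a nonfluorescent surface on the warmed stage for thirty minutes with identical settings. If its signal stays negligible beside the expected tumor signal, proceed unchanged. If it is appreciable and spectrally distinct, add it to the library. If it is appreciable and matches activated Cy5, unmixing cannot separate them, so reference each curve to its first cube after application and judge the subsequent rise against the inhibitor controls.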